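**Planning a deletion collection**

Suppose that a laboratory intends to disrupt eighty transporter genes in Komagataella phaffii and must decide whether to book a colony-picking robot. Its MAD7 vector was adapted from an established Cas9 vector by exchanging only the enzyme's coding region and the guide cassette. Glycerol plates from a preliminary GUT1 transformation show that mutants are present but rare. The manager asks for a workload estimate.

The estimate should wait until the vector's nuclear localization signal has been checked. Cas9 vectors commonly use SV40, whereas human-codon MAD7 can work an order of magnitude better with the signal from the yeast's Set7 protein. Extrapolating from the inherited design may therefore greatly inflate the workload.

Pair each signal, as one C-terminal copy, with several human-codon MAD7 genes, since performance depends on the combination. Using a common GUT1 guide, assess 40–70 random colonies per pairing and note the transformant yield. Recoding for the host is no dependable shortcut, because both colonies and edits may largely disappear.

Set7's advantage rests on limited evidence, so measure the chosen vector's disruption frequency p at several transporters, with at least two guides apiece. A 95% chance of recovering a mutant requires ln(0.05)/ln(1−p) colonies per gene, rounded up. Eighty genes would demand 7,920 colonies at 3%, but 720 at 30%. Allow additionally for frameshift sequencing and for many targets failing outright. Where it is permitted and has suitable sites, Cas9 should give a more complete collection.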